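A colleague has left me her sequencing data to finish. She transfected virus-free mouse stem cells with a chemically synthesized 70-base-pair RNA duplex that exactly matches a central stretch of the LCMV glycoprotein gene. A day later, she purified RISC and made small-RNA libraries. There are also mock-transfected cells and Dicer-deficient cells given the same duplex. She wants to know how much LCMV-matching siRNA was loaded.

Counting all the 21–23-nt reads that match either strand of the duplex is the main job, and I can do it in the ordinary way.

I would be more cautious with infected cells. There, viral 5′ ends yield abundant fragments bearing a non-templated G, apparently with little need for Dicer. They come through RISC purification and extend from their 20-nt peak into the siRNA range, so I would find them by soft clipping and total them separately. But her cells contain no virus, and the synthetic duplex covers only the middle of a gene. Those fragments have no source here.

That leaves me with these steps.

1. I'll trim adapters and retain reads of 18–32 nt, which is wide enough to reveal the shape of the length distribution.

2. I'll align to the mouse genome and the duplex together, without splicing, so that host RNAs are assigned properly. Each read will count once.

3. I'll add up the duplex-matching reads of 21–23 nt. Reads from the duplex ends stay in, as do reads that happen to start with G.

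4. I'll count host miRNA reads and calculate 1,000,000 × the duplex count ÷ the miRNA count for each library.

5. I'll plot lengths by strand and look for a peak near 22 nt. I'll also tally 5′ positions modulo 22 and make sure that any favored register rests on more than one abundant sequence, although such a short duplex allows few successive cuts.

6. I'll examine the controls. The mock should have essentially no matching reads, and a true siRNA peak should fade without Dicer. Since Dicer loss also depletes miRNAs, I'll compare length profiles for that control instead of trusting its ratio.

If those checks hold, I'll send her the values as loaded siRNA abundance. If there is no peak, I'll describe them as siRNA-sized candidates.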